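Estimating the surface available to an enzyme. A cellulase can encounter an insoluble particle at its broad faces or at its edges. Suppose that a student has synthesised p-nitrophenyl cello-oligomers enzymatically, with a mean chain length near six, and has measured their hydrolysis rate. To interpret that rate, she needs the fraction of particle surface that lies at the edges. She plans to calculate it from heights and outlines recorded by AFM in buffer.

An AFM outline depends on the support as well as the particle. This material appears as rigid sheets on mica, but as soft, round, poorly tracked features on graphite. Both are roughly 4 nm high, so a sensible thickness cannot validate the area or perimeter.

The calculation should therefore start from images on mica. Spread 60 µL of a 4 mg/mL aqueous suspension on 1 cm² of freshly cleaved mica and air-dry for 16 hours. Rinse with deionised water, cover with 50 mM sodium acetate, pH 5.0, and image by gentle tapping. Select isolated sheets whose outlines agree in trace and retrace and survive rescanning.

For each sheet, measure the thickness t, face area A and perimeter P. The edge fraction is Pt/(2A + Pt). An unreliable outline corrupts both A and P, however accurate t may be.

The result describes mica-bound, dried and rehydrated sheets, which may differ from those in the hydrolysis tube. Evidence on the support effect is largely qualitative, and imaging one batch on both surfaces provides a check.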